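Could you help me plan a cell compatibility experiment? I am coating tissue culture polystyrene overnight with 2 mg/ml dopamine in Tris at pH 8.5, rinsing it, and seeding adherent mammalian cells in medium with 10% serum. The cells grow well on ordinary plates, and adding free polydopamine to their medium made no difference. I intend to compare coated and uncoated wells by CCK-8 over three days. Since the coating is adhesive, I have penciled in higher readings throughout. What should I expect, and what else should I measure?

Expect coated wells to lead for roughly 12 hours and then fall below the control over 24–72 hours. Your plastic already supports growth, and polydopamine alone can strengthen attachment while slowing division. The cells keep multiplying, each about as active as usual, but fewer accumulate. Your test of free material cannot exclude this, because the effect requires contact with the coating.

The evidence comes mainly from one laboratory and other groups report mixed results, so check the direction and size of the gap in a pilot.

1. Compare uncoated and polydopamine-only wells. Keep any collagen-grafted coating as a separate group, since collagen can raise the signal. Serum does not substitute for it.
2. Include a weaker dopamine solution and a shorter coating time, which may have no detectable effect.
3. Seed at most about 4,000 cells per well in 96-well plates, and fewer if you extend the run.
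4. Read separate plates at 6, 24, 48 and 72 hours. Subtract blanks, divide each coated reading by the control from the same time, and find where the ratio drops below one. This time course matters most, because one reading could suggest either benefit or harm.
5. Estimate cell number from DNA content and divide the corrected signal by it. A lower total with unchanged signal per cell means fewer cells.
6. Confirm slower division by EdU incorporation. During exponential growth, doubling time equals elapsed time × ln 2 / ln(final count / initial count).
7. Measure adhesion separately as the fraction retained after inverted centrifugation at 900 g for 10–15 minutes.
8. Expose the reagent and its colored product to cell-free coatings, keep your free-particle control, and repeat the comparison with an ATP assay.

Do not call the coating cytotoxic on the strength of a lower reading alone.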